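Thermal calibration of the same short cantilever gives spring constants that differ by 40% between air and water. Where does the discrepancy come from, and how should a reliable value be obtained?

The stiffness itself doesn't change, and the water value is usually the wrong one. The likely causes are:

- Deflection sensitivity changes in liquid and enters squared, so an 18% error gives about 40%. Remeasure it on a hard surface after any realignment.
- In water, Q falls to around 1 to 2, making the fit sensitive to background noise and fitting range.
- In air, the resonance may approach the detector's bandwidth limit.

Calibrate in air, well clear of the surface, using the Sader method, which needs no deflection sensitivity. Use a geometry-specific version for stubby or nonrectangular levers. Cross-check against the air thermal result with mode and spot-size corrections, expecting agreement within 10 to 20%. Then fix that spring constant and use the water spectrum to obtain the sensitivity in liquid.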